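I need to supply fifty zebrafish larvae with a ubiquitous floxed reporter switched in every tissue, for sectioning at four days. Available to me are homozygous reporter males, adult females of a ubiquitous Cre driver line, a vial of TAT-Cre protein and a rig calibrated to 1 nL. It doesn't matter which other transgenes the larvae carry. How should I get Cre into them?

Whole-animal conversion depends on having enough enzyme very early, so I should ask where the supply comes from. A one-off delivery of protein easily falls short, probably because nothing replaces it. Injected TAT-Cre takes about 1 ng, and an mRNA-sized 100 pg leaves no visible trace.

That difficulty requires the needle to be the only source, however, and I have driver females. A mother with ubiquitous Cre stocks her eggs herself, and her reporter offspring convert fully even when they don't inherit the driver. I have no dose to choose.

An ordinary cross will do. I'll pair the driver females with the reporter males, collect a hundred or so fertilised eggs to cover normal losses, and raise them uninjected. All will carry the reporter, and on day four I'll take fifty healthy larvae for sectioning.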